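Anyone using a methylation-sensitive enzyme would naturally assume that a methyl tag on its target stops it from cutting. With Eco72I, however, DNA tagged on only one of its two strands is just partly protected during an overnight digest. Why is unknown, but trusting the description means underestimating the cutting.

Protein chemists can be equally trusting. They remove one of three attachments for an enzyme's iron-sulfur cluster and expect a dead enzyme. Rebuilding the cluster chemically can leave it substantially active, probably because plentiful ingredients fill the damaged site. Each field has taken "reduced" to mean "abolished".

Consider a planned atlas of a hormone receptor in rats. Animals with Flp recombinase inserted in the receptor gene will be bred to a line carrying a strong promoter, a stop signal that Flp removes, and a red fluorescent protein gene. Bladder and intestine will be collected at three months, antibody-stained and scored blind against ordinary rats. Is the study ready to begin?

Its weak point is a barrier whose completeness goes unmeasured. Whatever persists despite such a barrier gets assigned to some other cause. The stop signal stands where the methyl tag and the missing attachment stood, and ordinary rats cannot test it, having no fluorescent gene to silence. Cells glowing on their own would enter the atlas as receptor-expressing.

For these rats that is only a suspicion, but it has a precedent. The similarly designed mouse reporter Ai65F can produce genuine red protein in blood vessels of the bladder, gut and trachea with no Flp present. The unexplained pattern recurs between animals and spares some organs, so it looks like biology.

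Before starting, add rats carrying only the reporter. Examine both organs with the same copy number, staining and exposure, and leave shared labeling off the atlas. Reserve explanations about embryonic expression for label that requires Flp. Finally, look for receptor RNA in unlabeled cells of each tissue, since one cross can capture most expressing cells in one place and few in another.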